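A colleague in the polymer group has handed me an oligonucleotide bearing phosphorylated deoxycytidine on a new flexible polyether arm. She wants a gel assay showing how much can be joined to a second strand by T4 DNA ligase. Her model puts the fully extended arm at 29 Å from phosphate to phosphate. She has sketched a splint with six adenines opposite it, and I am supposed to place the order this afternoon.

Six stacked adenines match her arm only at full stretch. Its typical reach is 0.79 × 29, or about 23 Å. For n bases, I calculate the span as √[(3.3m)² + (20 sin(17.3° × m))²], with m = n + 1, so three fit. I will choose thymidines, since excess ones can probably loop out, whereas stiff adenines could hold the junction open. This guidance comes from hexaethylene glycol, where two bases work best, so I will order spacers of two, three and four thymidines and compare their yields.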